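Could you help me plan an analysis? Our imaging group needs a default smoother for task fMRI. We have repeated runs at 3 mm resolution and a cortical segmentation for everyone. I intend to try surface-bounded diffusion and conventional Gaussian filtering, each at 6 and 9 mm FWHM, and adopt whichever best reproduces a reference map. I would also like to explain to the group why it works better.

Each smoothed value in such maps is a weighted average of neighbors. A Gaussian draws them from a ball, whereas bounded diffusion draws them from a ribbon about one voxel thick at your resolution. Identical widths therefore remove different amounts of noise, and the gentler filter may win for that reason alone. Here is my plan.

1. Reserve independent runs for the reference, and enter no smoothing as a candidate.
2. Simulate many white noise volumes with variance one. Process them on each participant's grid and graph, including interpolation, and take N = 1/output variance as each voxel's effective averaging count.
3. For each diffusion width, shrink a Gaussian until the gray matter medians of N agree. This is the crucial control. It is approximate for correlated noise, so inspect real residual variances as well.
4. Graph Dice, correlation and absolute error against N.

If the curves coincide, tell the group that smoothing strength is explanation enough. If diffusion leads at the same N, you have evidence for anatomy. Claim that smoothing improved agreement only if it beats the unsmoothed candidate.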